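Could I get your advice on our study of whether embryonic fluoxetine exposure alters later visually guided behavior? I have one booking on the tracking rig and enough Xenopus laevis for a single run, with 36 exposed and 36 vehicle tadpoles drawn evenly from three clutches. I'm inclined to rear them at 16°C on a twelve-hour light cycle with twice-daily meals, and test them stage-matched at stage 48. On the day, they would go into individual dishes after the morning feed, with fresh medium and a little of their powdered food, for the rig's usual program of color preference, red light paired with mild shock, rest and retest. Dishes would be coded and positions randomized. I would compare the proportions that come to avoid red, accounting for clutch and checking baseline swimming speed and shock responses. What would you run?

With only one run, your greatest risk is that the controls fail to learn, leaving nothing against which to measure fluoxetine. Your conditions look well chosen to avoid that. Stage 48 tadpoles are feeding and visually capable, and rearing at 16°C mainly slows their arrival at that stage. Matching by stage also keeps a simple developmental delay from passing as a learning deficit.

The food in the dishes might look like something to remove, since it could cloud the water or distract the animals. But a little powder in fresh medium is unlikely to defeat tracking, and these are nearly continuous filter feeders facing a lengthy session. Hunger could change their swimming and undermine training, so I think removing it is the greater gamble.

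Fluoxetine could alter movement or shock sensitivity and thereby mimic poor learning, but you are checking both. An existing dislike of red will show in the initial preference test. Drawing evenly from the clutches and accounting for them handles family differences, while coding and randomized positions deal with observer bias and uneven lighting or shock delivery.

The remaining limit is precision. With 36 per group, you have a good chance of detecting a difference of roughly 30 to 35 percentage points in the proportion avoiding red, so a null result would leave smaller effects open. A deficit also would not, by itself, distinguish altered vision from altered learning. Your question about visually guided behavior survives that ambiguity, and dividing the animals among extra doses or control arms would weaken the main comparison.

I would run exactly what you describe, including the morning feed and the food in the dishes, using the rig's usual program and your planned analysis.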